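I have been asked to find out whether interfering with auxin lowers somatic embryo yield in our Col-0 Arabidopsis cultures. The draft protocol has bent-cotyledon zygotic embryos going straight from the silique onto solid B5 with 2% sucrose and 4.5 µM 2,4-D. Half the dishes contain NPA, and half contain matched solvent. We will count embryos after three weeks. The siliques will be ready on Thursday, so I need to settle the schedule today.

Could the treatment simply kill the explants and give me a zero that says nothing about embryogenesis? That is a real risk with yucasin, which inhibits auxin biosynthesis. Freshly dissected embryos can all die on it, even while the solvent controls thrive, so they need one day on medium without inhibitor first.

Our compound, though, is NPA. It inhibits auxin transport, and these explants tolerate it from dissection, as they do 1-NOA. The reason for delaying treatment is absent, and an extra transfer would only add handling. I will keep the schedule as drafted.

On Thursday I will divide the embryos between the NPA and solvent dishes as I dissect them. I will note survival and growth as I do for any culture. On day 14, both groups will go to half-strength MS with 1% sucrose and no 2,4-D, and on day 21 I will count somatic embryos. If the treated explants give fewer than the controls, I will report that NPA reduces embryo formation at this dose.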